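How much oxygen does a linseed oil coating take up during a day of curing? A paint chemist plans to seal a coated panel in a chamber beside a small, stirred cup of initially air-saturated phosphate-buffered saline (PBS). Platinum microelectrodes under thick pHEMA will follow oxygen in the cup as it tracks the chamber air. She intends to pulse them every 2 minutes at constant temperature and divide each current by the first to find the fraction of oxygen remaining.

A hasty ratio would count any change in the sensor as a change in oxygen. In air-saturated PBS, 2-minute pulsing makes these sensors' signal grow by roughly two thirds in a day, enough to hide considerable uptake.

1. Start with how a reading arises. Its background-corrected magnitude is I(t) = S(t) × C(t), where S is sensitivity and C is oxygen concentration. Use magnitudes because reduction current is negative.

2. Divide by the first reading. This gives I(t)/I(0) = [S(t)/S(0)] × [C(t)/C(0)]. The current ratio equals the oxygen ratio only when sensitivity stays constant.

3. See what growth would do. If sensitivity rose to 5/3 of its starting value while oxygen fell to 3/5, the product would be 1. The coating would appear to consume nothing.

4. Ask whether a fixed correction would serve. The rise is established at air saturation, so as the chamber loses oxygen, she must allow for drift in either direction. Dividing by 5/3 is therefore unjustified, and she needs to limit the drift at its source.

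5. Choose the interval, which is the decisive step. Hourly reading cuts drift in buffer about twentyfold. Little information is lost, since curing is slow and the sensors take more than half an hour to respond fully.

6. Make the readings comparable. Soak the sensors in PBS for at least a day. For every reading, apply −0.5 V against Ag/AgCl for 20 seconds and average the last 5 seconds.

7. Measure the remaining change. Read air-saturated PBS before and after the run. Because C is the same both times, I(after)/I(before) − 1 is the net fractional change in sensitivity, within which opposing drifts can cancel.

She should pulse once an hour, calculate the fraction of oxygen consumed as 1 − I(t)/I(0), and report the 24-hour value together with the sensitivity change from step 7.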